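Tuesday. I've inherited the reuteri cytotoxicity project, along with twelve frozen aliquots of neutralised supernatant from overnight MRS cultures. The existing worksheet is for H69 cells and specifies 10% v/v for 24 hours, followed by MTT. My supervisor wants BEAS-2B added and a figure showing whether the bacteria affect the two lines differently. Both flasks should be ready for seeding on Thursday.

That 10% also means 10% broth. MRS can halve BEAS-2B's signal near 3%, against roughly 30% for H69, so even my matched controls would be too damaged to divide by.

Those values are only loosely established, so I'll measure ours. Both lines get pH-matched blank broth and supernatant in seven doubling dilutions, from 4% down to 0.0625%. My comparison will use only concentrations where broth preserves about 90% of the untreated signal in both, possibly under 1%. There I'll calculate supernatant-to-broth viability ratios. The old dose stays purely as a reference.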